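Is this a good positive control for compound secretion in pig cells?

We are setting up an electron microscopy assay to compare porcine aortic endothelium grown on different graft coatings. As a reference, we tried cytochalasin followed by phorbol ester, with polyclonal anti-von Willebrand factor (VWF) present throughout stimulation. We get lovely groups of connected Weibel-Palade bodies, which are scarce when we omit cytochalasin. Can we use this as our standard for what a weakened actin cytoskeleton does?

**Best answer:** Not yet, because your reference combines two obstacles to VWF release. Disrupting actin leaves fused granules open for minutes, but that alone does not appear to increase cumulative fusion. Antibody alone also does little. Together they produce a large increase, probably because trapped cargo holds up clathrin-mediated membrane retrieval. Any coating that slows release could interact with the antibody too.

Set up cytochalasin and vehicle, each with and without antibody during stimulation. Fix, leave the cells unpermeabilised, and label external VWF with antibody and 10 nm gold. Follow each labelled granule through serial sections and calculate the fraction clearly touching another granule.

Drug minus vehicle without antibody tells you what weakened actin does. Subtract this from drug minus vehicle with antibody to get the interaction. If the groups need both reagents, your standard represents obstructed release. Compare your coatings using post-fixation labelling.

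The evidence comes from one cell type and one stimulus, so let those four arms establish whether pig cells agree. Also check fusion order with fluorescent VWF in live, antibody-free cells, since touching does not prove fusion.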